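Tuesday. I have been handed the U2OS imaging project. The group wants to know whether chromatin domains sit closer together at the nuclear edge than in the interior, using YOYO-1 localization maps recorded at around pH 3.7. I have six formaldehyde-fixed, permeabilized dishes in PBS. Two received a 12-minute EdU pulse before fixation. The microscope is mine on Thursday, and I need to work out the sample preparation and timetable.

I should acidify these cells slowly, in the sealed dish, with glucose oxidase. Swapping in pH 3.6 water would save hours, but I could lose around 40% of the nuclear volume before I had chosen a field. Neither fixation nor low salt prevents that. I can't assume the edge and interior would contract equally, so rescaling wouldn't rescue my comparison. The blinking would be poorer too, with a bright background and early bleaching.

On Wednesday I'll do the RNase digestion and attach a far-red dye to the EdU.

At eight on Thursday I'll add about 12 nM YOYO-1 and give it 45–60 minutes, because I need the center properly stained. After washing, I'll take baseline confocal stacks of the EdU dishes in PBS and save the positions.

Only then will I make the buffer, which is PBS plus 10% glucose, 40 µg/ml catalase and 0.5 mg/ml glucose oxidase. Making it the night before would let gluconic acid accumulate in the tube and recreate the sudden drop. I must check the enzyme label, as pyranose oxidase would remove oxygen without lowering the pH.

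If I seal at ten, my spare dish should read below pH 4 at about one o'clock and near 3.7 by three. My cue to record is a signal at roughly 20% of the original, with well-separated flashes under 1–2 kW/cm² at 488 nm.

Afterward I'll revisit the saved nuclei and compare volume, number of foci and nearest-neighbor centroid spacing. I'll probably detect about a tenth fewer foci, which inflates spacing a little, so I mustn't call that swelling. These pairs matter because the shrinkage estimate is thinly supported, coming from a single human line. They will tell me about gross preservation, though not the finest structure. My gradually acidified volumes get no 0.6 multiplier.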